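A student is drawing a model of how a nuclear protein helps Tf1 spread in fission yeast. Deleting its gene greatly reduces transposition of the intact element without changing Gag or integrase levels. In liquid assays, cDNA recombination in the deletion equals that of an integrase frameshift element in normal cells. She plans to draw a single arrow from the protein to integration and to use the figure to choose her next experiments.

Question 1: What reference does her arrow depend on?

Answer: She needs stable, catalytically dead integrase mutants assayed in parallel. Integrase protein aids recombination without catalysis, and her deletion retains it while the frameshift does not.

Question 2: How does her strain compare?

Answer: She divides its recombination by their mean. Just under half of wild type, divided by an expected two-thirds, leaves it roughly a third short.

Question 3: What should she draw and test?

Answer: She should include possible effects on cDNA production, nuclear import and recombination. Integration may also be affected, but a single arrow is unjustified.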